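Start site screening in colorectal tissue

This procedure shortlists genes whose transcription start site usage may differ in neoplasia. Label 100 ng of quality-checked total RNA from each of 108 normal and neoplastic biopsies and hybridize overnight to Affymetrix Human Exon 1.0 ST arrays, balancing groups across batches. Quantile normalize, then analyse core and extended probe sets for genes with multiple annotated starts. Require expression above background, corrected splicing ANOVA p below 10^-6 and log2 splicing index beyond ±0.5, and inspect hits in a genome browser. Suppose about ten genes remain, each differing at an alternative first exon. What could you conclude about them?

Consider what one of these transcripts goes through. Between excision and stabilization it sits in cells losing oxygen, where it may begin to decay. Damage could reduce its 5′ signal, but to produce your hits it would have to differ consistently between groups despite the RNA quality checks. It would also tend to depress the 5′ ends of many genes, which is a poor match for ten changes confined to annotated first exons.

Once extracted, the transcript is copied, labelled and left overnight to find its probes. Its copies may bind weakly or compete with related sequences, but probe affinity is the same for both groups and largely cancels. The more serious risk is that a probe set stays at background or saturation while the whole gene changes, mimicking a switch. Your expression filter and browser inspection remove much of this. The roughly 1.4-fold threshold is modest enough for an occasional artefact to survive, but most hits are unlikely to arise that way, particularly where two first exons move in opposite directions.

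You can reasonably conclude that these are credible candidates for differential start site usage between normal and neoplastic tissue, and I would expect most to validate. The signals describe relative transcript abundance in whole biopsies, so they do not yet establish promoter activity, the cell type responsible or a role in tumour growth. Take them forward with first-exon-specific RT-qPCR, ideally on independent microdissected samples, and use 5′ RACE where the exact start matters.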